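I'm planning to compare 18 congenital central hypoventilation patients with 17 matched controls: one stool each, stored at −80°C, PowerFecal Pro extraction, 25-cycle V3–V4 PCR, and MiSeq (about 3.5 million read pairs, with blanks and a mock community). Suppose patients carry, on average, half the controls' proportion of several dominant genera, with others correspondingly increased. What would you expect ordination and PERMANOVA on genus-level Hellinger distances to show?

Your signal has to compete with variation from handling and sampling. Freezing, bead beating, inhibitor removal, column binding and primer matching can each favour some taxa, but they act similarly on both groups. Kit and tube contaminants are negligible beside stool DNA, and 25 cycles is moderate. At roughly 100,000 raw pairs per sample, counting error on dominant genera is only a few percent of their abundance, far short of twofold.

Collection day matters more, since a genus can fluctuate substantially within one person. However, whole profiles usually differ more between people than between days, and unsystematic fluctuation adds scatter without creating a group shift.

For scale, if the affected genera fall from 40% to 20% in total, the group centroids lie about 0.22 apart in Hellinger distance. Assuming typical distances between people of roughly 0.6–0.7, that gives a pseudo-F near 3 and an R² of roughly 0.05–0.10.

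I would therefore expect visibly displaced but overlapping clouds, with those genera loading along the direction of separation, and probably a significant PERMANOVA. Most variation will remain between individuals. Check dispersion as usual, and read the result as a shift in relative composition.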